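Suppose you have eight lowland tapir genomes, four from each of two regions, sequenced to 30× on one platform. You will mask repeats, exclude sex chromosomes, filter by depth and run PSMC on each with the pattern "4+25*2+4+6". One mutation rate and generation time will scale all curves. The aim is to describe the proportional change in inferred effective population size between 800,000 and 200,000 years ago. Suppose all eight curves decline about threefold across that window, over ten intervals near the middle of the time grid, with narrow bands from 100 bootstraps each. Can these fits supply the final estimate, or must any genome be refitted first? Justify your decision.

I need a ratio of inferred sizes at two dates, so what matters is whether anything a refit could fix might distort that stretch of the curves. At 30×, with repeats masked, depth filtered and sex chromosomes removed, missed or spurious heterozygotes are unlikely to create a threefold trend. The narrow bootstrap bands make sampling noise a poor explanation too.

Agreement among eight genomes doesn't exclude a shared artefact, since all use the same time pattern. Its first parameter ties four atomic intervals together, which can produce a false recent peak when size changes within that block. Splitting it would matter if I wanted the youngest part of the history. But my window lies mid-grid, well away from both that block and the poorly informed oldest ones. It spans ten intervals, meaning at least five free parameters, and shows a sustained decline in every genome. I see no reason to expect repartitioning the ends to change it materially.

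Scaling deserves a thought. The mutation rate multiplies both sizes equally and cancels from the ratio between fixed points on a curve. Together with generation time, it does determine which points are labelled 800,000 and 200,000 years, so the estimate is conditional on those values. Different values would only require rescaling the existing output.

The likeliest way I could mislead someone is if changing connectivity among ancestral populations produced the decline while tapir numbers held steady. Both regions probably share that ancient history, so their agreement cannot rule this out. However, the stated aim is inferred effective size, which already includes the effects of structure, and another PSMC fit would not separate them.

I would use these fits as they stand and report a roughly threefold decline, with the per-genome ratios, their bootstrap intervals and the scaling values. The risk that fitting choices have materially distorted this window is small, and no genome needs refitting first.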